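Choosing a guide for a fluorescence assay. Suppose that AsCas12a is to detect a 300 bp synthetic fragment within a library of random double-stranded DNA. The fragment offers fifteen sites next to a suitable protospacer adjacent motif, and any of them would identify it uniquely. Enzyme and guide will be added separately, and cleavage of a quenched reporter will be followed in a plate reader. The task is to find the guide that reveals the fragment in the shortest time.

Guides should be ranked in the DNA that will surround their target. Random DNA slows some AsCas12a guides severalfold more than others, so the fastest guide in clean buffer can be overtaken in the library. Decoy DNA inhibits when it carries both a protospacer adjacent motif and a match to the seed, the first eight spacer bases. Counting such sites is nevertheless an unsafe shortcut, because guides differ even when their decoys should be equally frequent.

Seed composition provides a useful first filter. Purine-rich seeds are generally slowed less than pyrimidine-rich ones. Low GC content seems to help and abundant uracil to hurt, although these features are correlated and the evidence on uracil is thin. The best seeds hold the slowdown to about 1.5-fold, while even a purine-rich seed can be slowed threefold. The final choice therefore rests on measurement.

1. Shortlist guides with purine-rich, low-GC seeds. Set aside pyrimidine-rich seeds, particularly those rich in uracil, and spacers with strong structure.
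2. Assemble 15 µl reactions in 1× NEBuffer 3.1 containing 60 nM Cas12a, 150 nM guide, 6.7 nM double-stranded target and 200 nM single-stranded DNA fluorophore-quencher reporter. Add the guide and target last.
3. Test every guide in triplicate, both with and without 200 nM random 200 bp DNA, and include no-target controls. If the library will be used at a different length or concentration, use those working conditions.
4. Record fluorescence once a minute for 16 hours at 37°C. Subtract the controls and take the half-time as the point at which each trace first exceeds half its maximum.
5. Calculate the slowdown as the half-time with background divided by the half-time without it.

The reason guides differ is unsettled, but ranking them under the assay's own assembly conditions works regardless of the cause. The slowdown describes a guide's sensitivity to background, while the half-time in background tells the user how long to wait. Select the guide with the shortest half-time in the random library.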